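What might a stock contain before you do anything to it? A cricket colony kept as the normal reference for gene editing can already lack much of a clock gene. Animals with two damaged copies have disturbed daily rhythms, so a deliberate knockout seems to change less than it does.

Protein made in E. coli is often taken to be phosphate-free. It can arrive phosphorylated, probably by the bacterium's kinases, and a kinase added later then gets the credit. Whether through loss or extra activity, the source material supplies part of the result.

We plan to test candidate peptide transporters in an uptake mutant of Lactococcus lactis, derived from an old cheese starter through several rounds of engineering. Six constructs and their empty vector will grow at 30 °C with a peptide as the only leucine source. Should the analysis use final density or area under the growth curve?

Both summaries rely on a host with a long history being as uneventful as the crickets and protein were assumed to be. Dairy lactococci often carry prophages, and there is a precedent for trouble. In E. coli GR536, empty pBAD30 promotes lysis by prophage ϕ80, and disrupting the cloning site or removing the host's resistance cassettes reduces it. Anything similar here would make irrelevant inserts look like transporters by either measure. This is only a suspicion in Lactococcus, and the E. coli repairs may not transfer, so establish whether the empty vector does harm before choosing a statistic.

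1. Grow plasmid-free, empty-vector and inactive-insert cultures, with and without free leucine.
2. Read about every six minutes and plot linearly. Early dips despite free leucine point away from starvation.
3. Spot tenfold supernatant dilutions on a sensitive lactococcal strain. Without a suitable indicator, absence of plaques proves little.
4. Keep the empty vector if it passes. Otherwise, use an inactive insert that grows like the plasmid-free host, and calculate either summary against that.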